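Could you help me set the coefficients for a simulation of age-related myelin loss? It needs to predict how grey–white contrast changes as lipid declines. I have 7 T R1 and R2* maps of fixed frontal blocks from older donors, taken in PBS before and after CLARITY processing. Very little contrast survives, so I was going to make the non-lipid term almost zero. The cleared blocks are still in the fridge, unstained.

Measure those blocks once more before fixing that term. CLARITY can expand them as much as about threefold in volume, and they stay enlarged in PBS. Under simple dilution, a real 30% residual could look like 10%. Your simulation would then exaggerate the effect of losing lipid.

1. Move the blocks into 47.5% 2,2′-thiodiethanol (TDE) and wait for stable volumes and rates.
2. Repeat your maps with a vial of that solution alongside. Use the original images to verify that both tissues are back near their starting volumes.
3. Take C as the white rate minus the grey rate, and compute 1 − C(after)/C(baseline) for each rate in each medium.
4. Run the simulation with both sets of values, and report which predictions depend on the choice.

Treat both calibrations as provisional. Partial recovery in TDE has only limited, qualitative support, and the solvent changes relaxation and supplies its own signal, so examine the vial and decay curves. Test neighbouring tissue for lost iron and leftover lipid before calling any coefficient lipid-specific.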